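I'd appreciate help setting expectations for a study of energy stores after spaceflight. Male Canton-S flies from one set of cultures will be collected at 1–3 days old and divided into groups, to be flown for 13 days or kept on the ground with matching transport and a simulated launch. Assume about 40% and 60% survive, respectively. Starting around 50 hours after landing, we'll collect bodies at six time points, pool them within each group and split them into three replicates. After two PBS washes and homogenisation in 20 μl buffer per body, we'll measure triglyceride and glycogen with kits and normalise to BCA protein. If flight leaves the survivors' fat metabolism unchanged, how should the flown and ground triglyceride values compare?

Let's take body size first. We divide adults from the same cultures after their frame size is fixed, so flight cannot change their growth. Normalising to protein also removes most remaining size variation.

Could unequal survival select fatter flies? At the extreme, suppose survival depends entirely on fatness. Keeping the top 40% raises the mean by about 0.97 standard deviations, against 0.64 for the top 60%. With a rough individual variation of 20–30%, the gap is only 6–10%. Realistically, survival depends partly on fat and stores turn over during those 15 days, leaving a few percent.

Could the assays saturate and flatten a difference? Roughly 5–15 µg of triglyceride and 30–80 µg of protein per body give 0.25–0.75 and 1.5–4 mg/mL in 20 µl. Protein may exceed the usual 2 mg/mL BCA limit, but routine dilution handles that, and fixed volume per body keeps the groups comparable.

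We should therefore expect about equal triglyceride per unit protein, with a flown-to-ground ratio near 1 and assay scatter of roughly 10%. A difference of 25% or more would be hard to explain by size or selective survival. Our three splits of each pool will show measurement precision only, and pooling averages over the six collection times.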